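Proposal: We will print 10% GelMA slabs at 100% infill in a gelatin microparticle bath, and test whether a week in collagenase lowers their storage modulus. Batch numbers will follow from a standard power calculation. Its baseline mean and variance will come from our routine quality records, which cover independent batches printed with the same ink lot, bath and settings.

Review: The sample size rests on inherited figures. When those describe a different kind of specimen, they make the new one seem more like the old than it is. I therefore checked whether yours came from castings. Bath-printed GelMA can be over 16-fold softer than cast, probably through pores left by melted particles, and it varies more, so cast data would leave you underpowered.

Your records, however, describe the very prints you will make. Any softening is already in the mean, and batch scatter is already in the variance. Use both unadjusted, count each print batch as one replicate, and schedule the number that the calculation gives.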